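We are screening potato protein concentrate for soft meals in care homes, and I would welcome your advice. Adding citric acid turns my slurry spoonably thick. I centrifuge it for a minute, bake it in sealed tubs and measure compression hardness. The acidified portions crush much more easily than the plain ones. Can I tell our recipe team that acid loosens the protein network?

That thickening makes me cautious. Your slurry may already be a weak gel whose bubbles survive centrifuging. Unlike pressure setting, which shrinks bubbles, baking joins them into pockets where cracks start.

Halve plain and acidified portions and compare their interiors. Then measure storage modulus at 1 rad/s within the linear range, where pockets have less influence. An unchanged modulus with larger pockets suggests that air contributes, although appearance cannot prove it. A reduced modulus with no visible pockets would support your explanation. Send the team hardness, modulus and photographs together.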